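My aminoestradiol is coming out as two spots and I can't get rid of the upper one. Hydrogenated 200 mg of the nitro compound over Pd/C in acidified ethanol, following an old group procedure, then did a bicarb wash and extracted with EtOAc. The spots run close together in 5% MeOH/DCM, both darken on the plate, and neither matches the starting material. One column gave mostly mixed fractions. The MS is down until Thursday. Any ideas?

If the acid was HCl, check first for ring-chlorinated aminoestradiol, since the acid can supply chlorine even during a hydrogenation. Next come the N-ethyl amine from ethanol, or a 2-/4-isomer carried through from nitration.

Run a proton NMR on a mixed fraction. Chlorination removes an aromatic proton, and N-ethylation adds an ethyl pattern. The 2-amino isomer gives two aromatic singlets and the 4-amino two doublets, so check your nitro compound too. On Thursday, a 3:1 pair at 322/324 in positive mode would confirm chlorination.

Rehydrogenating with fresh Pd/C and triethylamine should convert chloro material into product. Otherwise, separate on C18 or after the next step, since aminophenols oxidize on silica, hence the darkening.

Next time, use isomerically pure nitro compound in EtOAc or THF without acid, filter under nitrogen and use the amine promptly. If you need an acid, use acetic acid.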